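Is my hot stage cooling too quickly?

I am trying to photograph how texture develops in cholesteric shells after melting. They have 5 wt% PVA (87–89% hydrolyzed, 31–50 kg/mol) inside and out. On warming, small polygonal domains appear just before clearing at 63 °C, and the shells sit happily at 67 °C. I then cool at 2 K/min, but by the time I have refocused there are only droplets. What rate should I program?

Your stabilizer is the likelier culprit. At 5 wt%, partially hydrolyzed PVA can carry shells through melting yet fail seconds after order reappears. One untested explanation is that its acetate groups enter the isotropic liquid and are pushed out on cooling, leaving bare interface.

Raise the hydrolysis first. Replace both solutions with 5 wt% of either 98% PVA (13–23 kg/mol) or 99+% PVA (85–124 kg/mol), prepared at around 90–95 °C. Increasing molecular weight alone is no cure.

Your polygons are probably focal conic domains, caused by anchoring turning from tangential toward normal. Expect only a few with the 98% grade and none with 99+%.

Then count the shells in a small sample, approach clearing at roughly 0.3 K/min, and have the camera running before you cool. Birefringence that rises evenly is a good sign, whereas isolated bright islands tend to accompany rupture. Count again afterward. Survivors should show an irregular fan texture.

Do make this check, since the behavior is known only qualitatively, for one family of short-pitch mixtures.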